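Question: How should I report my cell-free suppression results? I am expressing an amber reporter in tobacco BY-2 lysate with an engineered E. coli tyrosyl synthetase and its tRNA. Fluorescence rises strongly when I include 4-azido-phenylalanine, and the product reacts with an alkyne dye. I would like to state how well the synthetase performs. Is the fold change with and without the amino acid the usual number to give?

Best answer: That ratio can be large even with a useless synthetase. BY-2 extract can produce azide-dependent reporter with no engineered enzyme at all, most likely because a native synthetase charges your suppressor tRNA. The dye cannot settle this, since an azide clicks equally well whichever enzyme delivered it.

Make one mix containing the analogue and both templates, split it, and give one half purified synthetase and the other half buffer. Call their readings C and H. Also run the reporter without its amber codon (R), and subtract a no-template blank from all three. Replicate the set.

Report C/R as overall suppression, H/R as what the extract manages alone, and (C − H)/R as the improvement from your enzyme. Your claim depends on that last number being reliably above zero. Avoid describing it as the fraction your enzyme charged, because both routes draw on the same tRNA and ribosomes.

The mechanism is inferred from limited fluorescence data. If your own H turns out to be at background, your original comparison is fine for those conditions.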